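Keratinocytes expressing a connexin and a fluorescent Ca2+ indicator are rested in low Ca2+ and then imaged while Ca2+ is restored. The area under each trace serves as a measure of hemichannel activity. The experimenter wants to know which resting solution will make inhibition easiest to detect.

Restored Ca2+ enters hemichannels but also closes them, probably explaining the brief initial spike. A broad wave follows, possibly through intracellular amplification. Thus total area = spike area + wave area, and the wave dominates. Lowering resting Ca2+ favors opening, yet going from 60 to 20 µM can erase the larger term and sharply reduce sensitivity. Therefore, start at 60 µM for 15 minutes and restore 2 mM. Evidence for the threshold is thin, so try several starting concentrations, keeping one that preserves the wave and best separates blocked from unblocked cultures.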